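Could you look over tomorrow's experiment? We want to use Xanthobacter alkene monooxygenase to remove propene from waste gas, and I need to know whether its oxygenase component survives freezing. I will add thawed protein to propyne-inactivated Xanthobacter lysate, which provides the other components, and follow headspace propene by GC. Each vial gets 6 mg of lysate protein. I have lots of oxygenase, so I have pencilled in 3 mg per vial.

Cut that to 0.6 mg, a tenth of the lysate protein mass, and bracket it with 0.15, 0.3 and 1.2 mg. Keep the lysate identical throughout, and include a vial without added oxygenase as your baseline. Propene uptake that climbs with dose shows that activity survived.

Your planned ratio is 0.5, and even 0.25 can erase the signal. Extra oxygenase probably captures partners that are in short supply, leaving fewer complete complexes, so you could wrongly blame the freezer. These ratios are borrowed from isoprene monooxygenase, so let your own series determine the final dose.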